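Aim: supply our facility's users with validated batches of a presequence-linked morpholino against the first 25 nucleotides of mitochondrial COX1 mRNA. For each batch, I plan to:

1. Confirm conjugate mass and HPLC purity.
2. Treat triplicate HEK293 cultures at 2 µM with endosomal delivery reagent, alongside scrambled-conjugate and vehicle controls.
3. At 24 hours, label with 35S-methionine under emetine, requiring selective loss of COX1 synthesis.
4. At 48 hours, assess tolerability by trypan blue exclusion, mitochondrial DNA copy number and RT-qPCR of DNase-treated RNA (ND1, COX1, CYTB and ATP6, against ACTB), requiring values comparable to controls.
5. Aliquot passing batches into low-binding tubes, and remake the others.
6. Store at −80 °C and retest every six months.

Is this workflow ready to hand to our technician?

My first question is whether the conjugate will reach the mitochondrial matrix, since it must escape endosomes and then cross two more membranes. That is demanding, but the labelling step tests it functionally. Emetine suppresses cytosolic translation, so losing COX1 while the other mitochondrial products persist would support both delivery and specificity. An inactive batch should be caught there, as should activity lost during storage.

Could the presequence or delivery reagent harm the cells? Amphipathic peptides can disturb mitochondrial membranes, and trypan blue alone would miss subtle injury. However, the scrambled and vehicle controls, DNA copy number and continued synthesis of other mitochondrial proteins cover that reasonably well for batch release.

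The transcript panel troubles me more, because it requires the target itself to remain unchanged. Morpholinos do not recruit RNase H, so it is tempting to assume that COX1 mRNA will be unaffected. But a mitochondrial message's lifetime depends on its association with ribosomes and protective proteins. Blocking initiation for two days could change its abundance as a direct consequence of successful silencing, although results on whether and how impaired translation shifts this mRNA are mixed across labs. Morpholino carried through RNA extraction could also impede reverse transcription if the amplicon overlaps its binding site. The scrambled conjugate would reproduce neither effect.

A potent, harmless batch could therefore pass step 3 and fail step 4 precisely because it works. The technician would remake it, probably get the same result, and might end up favouring weaker batches. ND1, CYTB and ATP6 are much better indicators of general disturbance because their mature messages are not targeted.

I would make one change before handing this over: remove COX1 mRNA from the tolerability pass criteria and record it for information only, keeping ND1, CYTB, ATP6, DNA copy number and viability as the requirements. I cannot be sure how far COX1 mRNA will move, but I am confident that a change in it alone would not demonstrate toxicity, and that the present rule risks rejecting good material.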